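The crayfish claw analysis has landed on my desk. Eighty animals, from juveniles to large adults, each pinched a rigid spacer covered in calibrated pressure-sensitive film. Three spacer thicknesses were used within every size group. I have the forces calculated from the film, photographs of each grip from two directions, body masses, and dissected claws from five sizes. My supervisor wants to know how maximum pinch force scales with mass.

A claw is a hinged lever closed by muscle, so these spacers impose an opening angle just as bite plates do. My first instinct is to boost the juveniles' forces with one force-angle curve, since they opened furthest. But that assumes every size is strongest at the same angle. If juveniles peak wider, the adults might need the larger boost, and I would flatten a slope that ought to rise.

I will convert the readings to tip force, then use each dissection to model how fibre length, pennation and leverage change as the claw opens, taking muscle properties from a close relative. For each size group separately, I will fit the angle of optimal fibre length to the pinches. Regressing those angles on mass will show whether one value is defensible.

Next I will calculate f, the predicted force at the photographed angle divided by that group's predicted maximum, and regress log(force/f) on log mass.

I only know of evidence for this shift in one ant species, and I am assuming full activation, negligible passive force and size-independent muscle properties. I will check that residuals no longer track angle and that any trend survives removing thinly sampled groups.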